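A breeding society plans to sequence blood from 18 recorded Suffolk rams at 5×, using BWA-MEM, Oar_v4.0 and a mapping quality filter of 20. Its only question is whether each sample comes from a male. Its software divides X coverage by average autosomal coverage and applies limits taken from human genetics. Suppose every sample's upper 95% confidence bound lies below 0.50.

**When do human limits cause trouble in sheep?**

They cause trouble when females need identifying. Ewes processed this way have ratios around 0.75, short of the 0.80 required for XX, and can go unassigned.

**Would limits adjusted for sheep change anything here?**

No. Every upper bound satisfies both the human male limit of 0.60 and the stricter 0.50 suggested for sheep. No sample approaches the female range.

**What should the society report?**

It should accept the software's ordinary calls and report all 18 samples as male.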